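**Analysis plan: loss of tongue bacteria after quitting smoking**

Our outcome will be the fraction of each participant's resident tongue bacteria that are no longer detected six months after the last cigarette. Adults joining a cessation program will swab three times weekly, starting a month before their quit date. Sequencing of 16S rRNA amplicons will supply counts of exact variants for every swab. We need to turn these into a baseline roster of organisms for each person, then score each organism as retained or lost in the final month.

The roster determines both the numerator and the denominator, so any merging of variants will require genome evidence. Genomes often carry several slightly different 16S copies, which invites pooling variants with matching time courses. Yet on the human tongue, some variants from separate families track each other almost perfectly. Pooling those would very likely make two residents into one, and the survival of either would hide the loss of the other.

1. We will correlate variants within each participant, using both counts and proportions, solely to list candidate pairs.
2. We will classify each candidate with the Human Oral Microbiome Database, then use BLAST to search whole genomes of the assigned taxa and their close relatives. We will record each variant's best full-length match in every genome. References offering one sequence per species cannot show differing copies.
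3. Variants will stay separate if they closely match different taxa and fit each other's genomes far worse than those genomes' copies fit one another. Copies are usually about 99% identical, so under about 90% is clearly poor. We will report their covariation without attributing a cause.
4. If one genome contains both, we will plot their read ratio across all visits. A ratio staying near the genome's copy ratio earns a provisional merge. Drift beyond counting and technical noise, or either variant being abundant alone, keeps them apart.
5. Similar variants that share no genome will remain unresolved, since the resident strain may be unsequenced and draft assemblies often collapse copies.

For each person, the loss fraction will be baseline organisms undetected in the final month divided by all baseline organisms. This sorting procedure has no established error rate, so we will publish the matches behind each call.

We will report counts and loss fractions with unresolved pairs both joined and split. If that choice changes the conclusion, we will sequence isolates from the participants concerned.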